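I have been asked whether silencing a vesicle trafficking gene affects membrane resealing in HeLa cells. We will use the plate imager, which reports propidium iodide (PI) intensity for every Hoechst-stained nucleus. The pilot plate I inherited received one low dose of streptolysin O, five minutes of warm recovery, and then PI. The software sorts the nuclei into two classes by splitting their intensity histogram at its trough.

A partly resealed cell admits only a little PI, whether a camera or a cytometer measures it. A cutoff at the trough would call that cell repaired. I will put mine at the 99th percentile of live, toxin-free nuclei and keep it there across doses. I also need a new plate with a dose series and only one to two minutes of recovery, because gentle wounding and a long wait may let slow cells catch up. Results vary between labs, so I will overlay treated and toxin-free histograms to check whether our faint nuclei actually get brighter.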